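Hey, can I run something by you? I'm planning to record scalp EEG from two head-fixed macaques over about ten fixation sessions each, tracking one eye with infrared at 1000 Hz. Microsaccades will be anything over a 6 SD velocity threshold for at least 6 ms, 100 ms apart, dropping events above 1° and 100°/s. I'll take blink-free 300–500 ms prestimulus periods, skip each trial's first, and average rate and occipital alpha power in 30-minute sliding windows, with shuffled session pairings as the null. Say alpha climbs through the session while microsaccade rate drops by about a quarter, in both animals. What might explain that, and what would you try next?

My first thought is that a monkey fixating for hours becomes sated and less alert, which could both raise alpha and reduce microsaccades. Before settling on that, I want to check the detector.

Could noise be counted as events? Exceeding 6 SD for six consecutive samples is rare for ordinary tracker noise, even after smoothing. At roughly one real microsaccade per second, false events would have to supply 0.25 per second early on and then disappear. That seems unlikely in blink-free data from head-fixed animals.

The reverse error is more credible, because drooping lids can increase noise and raise an adaptive threshold. With velocity noise of roughly 2°/s, the threshold is 12°/s, against peaks of perhaps 20–60°/s for typical microsaccades. Losing a quarter would probably require a substantial rise in noise or many marginal events. I would check that the drop persists among larger events with one fixed threshold, and I expect it would.

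I also wonder what the shuffle tests. If every session has the same drift, mismatched sessions will correlate too, so failing to beat that null would not negate the trends. It would only mean there was no evidence of session-specific coupling. A few hundred 0.4-second periods per window give roughly 100 events and 10% counting noise, enough to see a 25% decline across ten sessions, but weak for finer fluctuations.

My leading explanation is declining arousal or engagement driving both measures, without either necessarily causing the other. Next I would compare them with pupil size, eyelid opening and fixation breaks, then introduce a rest or larger reward late in the session. If alpha falls and microsaccades recover, that supports a shared state. To look for a more direct link, I would examine microsaccade-aligned alpha and trial-level associations after accounting for elapsed time and pupil size.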